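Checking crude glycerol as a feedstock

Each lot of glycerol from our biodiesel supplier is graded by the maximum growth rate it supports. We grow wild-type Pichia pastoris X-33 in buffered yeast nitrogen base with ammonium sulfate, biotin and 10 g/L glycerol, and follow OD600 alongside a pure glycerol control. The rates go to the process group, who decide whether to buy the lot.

1. Add filter-sterilized L-histidine to every preculture and test flask. Despite its wild-type label, X-33 has a defective His4 enzyme (C557G). Slow histidine synthesis can hold back growth and make a good feedstock look mediocre.

2. Allow roughly 10–15 mg per gram of expected dry cells, so that the supply lasts. For 6 g/L of cells, use 90 mg/L.

3. Run replicates at 0, 90 and 180 mg/L on pure glycerol first, because the size of the effect on this substrate needs measuring.

4. Read OD hourly and fit ln(OD) against time over the exponential phase. The slope, µ, is then free of lag. The fraction lost without histidine is 1 − µ(without)/µ(with).

5. Grade lots at a dose that gives no higher µ when doubled, since histidine supply is then no longer limiting.

6. Use the ancestor Y-11430 (CBS7435) if the process group needs a wild-type figure. X-33 inherited over 70 other mutations from GS115, and supplementation corrects none of them.

7. Record strain and dose with each rate, so that lots remain comparable.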